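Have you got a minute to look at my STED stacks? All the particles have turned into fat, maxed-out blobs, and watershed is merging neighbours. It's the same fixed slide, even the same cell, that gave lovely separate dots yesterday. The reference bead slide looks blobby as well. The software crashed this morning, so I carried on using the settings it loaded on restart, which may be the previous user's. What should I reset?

Reset the depletion laser first, then the excitation power and detector gain. From your description, my bet is that the restart left STED off or weak, making the spots fat, and excitation or gain too high, making them clip. The blobby reference beads point to the instrument, so leave your watershed settings alone.

The quickest fix is to open yesterday's good raw file and use the option to reapply its settings, or copy them from the metadata. Then check these on the bead slide, to spare your sample:

1. Confirm that you are in STED mode, with the correct depletion laser on, warmed up, unshuttered and at yesterday's power. Loading settings may not switch it back on.
2. Restore excitation, gain, dwell time and accumulation. Use the saturation display and keep the brightest spots below about 80% of full scale. Check the raw values too, since display scaling can mimic clipping.
3. Restore the time gate, pulse delay and 2D versus 3D depletion split, which all affect lateral resolution.
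4. Match the objective, bit depth, pinhole and pixel size. About 1 Airy unit and 20 nm pixels are typical.

Now take unsaturated confocal and STED images of the same beads. If the STED spots are clearly smaller and back to their usual width, you can carry on. If the two look identical, the depletion light is probably not arriving or is mistimed. If STED is much dimmer or lopsided without being sharper, check the oil for bubbles and run the beam alignment.

Should that fail, restart the hardware and software fully in the facility's recommended order, since a crash can leave shutters or controllers unresponsive. After that, send the facility manager your bead images and both days' metadata.

Plan to retake this morning's stacks, because processing cannot recover clipped peaks. Use a fresh cell if that one has bleached, and save the working settings as your own named preset.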